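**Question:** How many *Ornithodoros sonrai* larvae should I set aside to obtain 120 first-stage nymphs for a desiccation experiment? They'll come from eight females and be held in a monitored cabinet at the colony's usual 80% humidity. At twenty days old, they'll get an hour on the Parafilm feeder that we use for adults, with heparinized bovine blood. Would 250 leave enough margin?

**Best answer:** Most people would worry about larvae drying out while they wait, but your humidity control takes care of that.

The weaker assumption is that equipment for full-grown animals will also serve hatchlings. A margin covers scattered losses. It does little when a barrier keeps nearly a whole size class from its food, because the spares fail for the same reason as the rest. If your larvae can't feed through Parafilm, 250 might give you only a handful of nymphs.

I can't say that this happens in *O. sonrai*, but *O. tholozani* larvae don't readily use membranes, probably because they're too small. They do survive and engorge when put directly into blood overnight.

Before fixing a number, try both routes on a few larvae. For immersion, use five per tube, 14–32 days after hatching, in 100 µL of heparinized bovine blood at 35°C overnight. Rinse three times with phosphate-buffered saline, dry on tissue, and keep each fed larva in its own ventilated tube. For each route, multiply the fraction that engorges by the fraction of those that moult. If either gives a useful yield, divide 120 by that yield and add your margin to the result.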